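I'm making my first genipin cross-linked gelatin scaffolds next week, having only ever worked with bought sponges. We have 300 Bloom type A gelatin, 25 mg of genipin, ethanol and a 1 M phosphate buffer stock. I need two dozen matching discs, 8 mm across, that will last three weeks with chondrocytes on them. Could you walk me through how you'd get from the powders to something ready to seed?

I'd punch discs from one slab of 5% gelatin with 0.1% genipin, then freeze-dry them into sponges. Allow a week.

1. Swell 0.75 g gelatin in 12.75 mL water plus 1.5 mL phosphate stock for 15 minutes. Dissolve at 50 °C, cool to 40 °C and adjust to pH 7.4.
2. Dissolve 15 mg genipin in 0.75 mL ethanol and stir in gently. Wear gloves, as it stains skin blue.
3. Pour into a level 90 mm dish, giving a slab about 2.5 mm thick.
4. Seal and leave at room temperature for 48 hours, until dark blue. Check that an offcut survives overnight at 37 °C, and cure longer if it melts.
5. Cut 36 discs with an 8 mm biopsy punch, allowing spares.
6. Wash in several changes of water over a day, freeze together at −20 °C overnight and freeze-dry.
7. Disinfect in 70% ethanol for an hour, wash five times in sterile PBS and soak overnight in medium.
8. Blot on sterile gauze, seed about 500,000 cells in 30 µL each, and allow two hours for attachment before adding medium.

These should last three weeks, but keep cell-free spares alongside to track degradation. Without a freeze-dryer, disinfect the washed discs and use them as hydrogels, though cells will stay on the surface. Genipin fluoresces red, so include an unstained control for live/dead imaging.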